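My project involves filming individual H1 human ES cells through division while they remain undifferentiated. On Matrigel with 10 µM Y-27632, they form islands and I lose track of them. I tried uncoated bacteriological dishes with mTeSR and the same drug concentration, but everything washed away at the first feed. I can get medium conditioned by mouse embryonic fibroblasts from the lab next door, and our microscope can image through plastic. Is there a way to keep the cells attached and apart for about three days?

Go back to the bacteriological dishes, this time with your neighbors' conditioned medium and continuous 10 µM Y-27632. The drug weakens junctions by reducing ROCK-driven myosin II activity, but surface and medium decide what follows. Matrigel preserves colonies at this dose. Bare polystyrene allows separate growth in conditioned medium, which probably provides attachment factors missing from mTeSR.

1. Make a single-cell suspension with trypsin-EDTA and plate about 10,000 cells/cm². Use plain untreated dishes and keep them still, since ultra-low-attachment coatings or agitation may change the outcome.
2. Put the inhibitor in the plating medium, every feed and the imaging medium. Without it, most cells will not attach, and brief exposure may not keep them apart.
3. Focus on the plastic and check on days 2–3 for compact, separate cells with large nuclei. Finish filming before day 5, when small clusters appear. Doubling takes a little over 30 hours, so three days covers about two cycles.
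4. Split ongoing cultures every 3–4 days to keep neighbors apart.
5. Stain sister dishes and colony controls for Oct3/4 and E-cadherin. Divide the number of Oct3/4-positive cells with linear E-cadherin at a shared border by the total number of Oct3/4-positive cells. Obtain this contact index from about 50–100 cells in at least five areas, in three independent experiments. Rely on location, since the amount of E-cadherin need not fall.
6. If the index is not clearly below the colony value, adjust density and dose before recording long movies.
7. Establish that you are filming stem cells. They should express Oct3/4 and Nanog, retain three-germ-layer potential, and make colonies again on Matrigel without the drug.

If conditioned medium runs short, poly-D-lysine with mTeSR and 10 µM inhibitor also gives attached single cells, although they grow more slowly and cluster more readily.

Try a few dishes first, because the evidence comes from one group and attachment was not quantified. Chromosome stability is also unestablished, so karyotype anything you maintain this way.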